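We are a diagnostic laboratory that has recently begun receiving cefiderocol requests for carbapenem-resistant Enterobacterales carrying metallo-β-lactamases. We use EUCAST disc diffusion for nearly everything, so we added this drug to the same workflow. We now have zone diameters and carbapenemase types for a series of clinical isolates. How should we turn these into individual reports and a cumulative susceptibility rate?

Treat the disc as a screen that can establish susceptibility but cannot, by itself, establish resistance in these bacteria. Laboratories naturally assume that doubt ends at the lower edge of the area of technical uncertainty (ATU). Here it does not, particularly with NDM-producing Klebsiella pneumoniae, where most isolates below that edge may prove susceptible in broth. Disc manufacture, the agar and a tendency to sit close to the breakpoint probably all contribute.

1. Sort your zones using the current table. Susceptible ones outside the ATU can be reported. Mark both the uncertain and the apparently resistant ones as pending.
2. Determine a minimum inhibitory concentration (MIC) for every pending isolate. If that means most of your work, or you have few isolates, go directly to microdilution in future.
3. Prepare the dilutions in iron-depleted, cation-adjusted Mueller-Hinton broth, or choose a validated product after consulting EUCAST's warnings. Ordinary broth is unsuitable because its iron reduces uptake of the drug.
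4. Add bacteria to 5 × 10⁵ CFU/mL, then hold at 35 ± 1°C in air for 18 ± 2 hours.
5. Find the first well containing no more than faint haze or a button under 1 mm, following product instructions where they differ. Call ≤2 mg/L susceptible and >2 mg/L resistant, unless your table has been revised.
6. Calculate the cumulative rate as 100 × (isolates susceptible by a clear zone or by MIC) ÷ (all isolates tested), and add a footnote giving the method.

This advice rests on limited laboratory evidence without treatment outcomes, and it should not be assumed to apply to Pseudomonas. Verify it by testing local isolates both ways, grouped above, within and below the ATU, and document how the middle group was scored. Look for at least 90% matching categories and false resistance in at most 3% of MIC-susceptible isolates. Also work out what proportion of MIC-resistant isolates the disc missed. Since commercial broth systems are fallible, obtain a reference opinion on several mismatches.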